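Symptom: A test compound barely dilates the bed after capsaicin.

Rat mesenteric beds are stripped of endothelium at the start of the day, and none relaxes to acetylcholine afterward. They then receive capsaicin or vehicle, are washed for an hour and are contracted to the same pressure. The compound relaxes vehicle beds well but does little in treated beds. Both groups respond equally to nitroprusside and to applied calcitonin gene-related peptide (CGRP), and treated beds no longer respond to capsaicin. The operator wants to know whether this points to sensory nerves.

Read the loss as evidence of sensory nerve involvement. That reading is risky in beds with intact endothelium, where CGRP released by capsaicin can shut down nitric oxide production while prostanoids keep acetylcholine relaxation looking normal. Here the endothelium was removed from both groups beforehand, so there was no endothelial nitric oxide to lose. The nitroprusside and CGRP responses also show that the muscle can still relax. Subtract percentage relaxation in treated beds from that in vehicle beds, and report the difference as the sensory nerve component in denuded vessels.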